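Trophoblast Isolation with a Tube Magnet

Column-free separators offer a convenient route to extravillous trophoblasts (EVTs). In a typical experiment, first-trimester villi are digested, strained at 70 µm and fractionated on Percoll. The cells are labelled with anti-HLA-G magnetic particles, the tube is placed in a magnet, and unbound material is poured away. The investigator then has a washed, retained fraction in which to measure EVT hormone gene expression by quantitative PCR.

This fraction must be inspected and divided by size before extraction. Digestion breaks syncytiotrophoblast into multinucleated fragments that stain weakly for HLA-G, so a tube magnet can also be expected to retain them. Their hormone transcripts would then be credited to EVTs. Direct evidence is sparse, and each preparation needs its own count.

Resuspend the fraction in cold buffer. Examine several hundred objects in a Hoechst-stained aliquot, measuring both the small mononucleated cells and the fragments, which span about 25–80 µm and hold several nuclei in one cytoplasm. Spread the remainder thinly in a dish and collect the small cells by micropipette under the microscope. Collect some fragments separately as a reference. Where picking is impractical, test a mesh of about 20 µm, checking whether large EVTs are lost.

Recount and reserve cells for HLA-G and hCGβ staining. Pellet the rest at 300 × g for 5 minutes at 4°C, wash in cold PBS, pellet again and lyse. Clean EVTs show abundant HLA-G and MMP2, with far less CGB-family RNA than the reference.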